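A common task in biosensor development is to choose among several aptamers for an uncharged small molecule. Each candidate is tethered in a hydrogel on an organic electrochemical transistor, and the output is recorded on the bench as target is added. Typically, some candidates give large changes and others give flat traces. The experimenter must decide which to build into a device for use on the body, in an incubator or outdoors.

Ranking these traces as they stand can discard a good aptamer and assign the winner the wrong direction of response. The signal comes from rearrangement of the charged DNA layer. On a PEDOT:PSS channel, compaction lowers the output and extension raises it, while a strand already in its binding shape binds silently. Because temperature changes the unbound shape, one sequence can do all three. Resetting the baseline cannot correct this.

Screen every candidate at several controlled temperatures, above all the intended one, in the intended medium. At each, stabilize the baseline and add ascending concentrations c for about 15 minutes apiece, with triplicates and a nonbinding control. Compare amplitudes only within a device. Fit the signed change to S = Smax·c/(K + c), where the plateau Smax may be negative and K is the apparent dissociation constant.

Retain reproducible, dose-dependent responders of either sign, and reject only those silent at every usable temperature. Operate away from any silent window, converting unsaturated readings by c = K·S/(Smax − S) with parameters obtained under operating conditions. Evidence for reversal is narrow, so determine the pattern for each sequence and medium.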